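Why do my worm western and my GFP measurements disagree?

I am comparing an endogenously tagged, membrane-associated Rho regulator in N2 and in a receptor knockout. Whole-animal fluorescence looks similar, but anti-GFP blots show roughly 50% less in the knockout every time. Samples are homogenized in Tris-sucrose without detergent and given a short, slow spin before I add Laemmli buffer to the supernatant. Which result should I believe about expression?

Best answer: Both could be accurate, because the microscope sees the entire animal and your gel sees only the supernatant. Look in the pellet. Suppose, purely for illustration, that a fifth of the protein sediments in N2 and three fifths in the knockout. Identical totals would then give a band ratio of 0.4/0.8, or one half.

To settle expression, boil equal numbers of stage-matched worms directly in SDS buffer and run them with no clearing.

To explain the mismatch, repeat your prep, retaining input and pellet. Resuspend the pellet to the supernatant volume, boil everything in Laemmli, and load by equal volume rather than by micrograms. Once pellet and supernatant add up to the input, calculate pellet/(pellet + supernatant) for each strain. A higher value in the knockout with no fall in total indicates redistribution.

That would not prove better membrane recruitment, since aggregates and unbroken tissue sediment too. Check that the strains were disrupted equally, and image against a membrane marker. There is little evidence on how large these shifts usually are, so measure yours in independent preps.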